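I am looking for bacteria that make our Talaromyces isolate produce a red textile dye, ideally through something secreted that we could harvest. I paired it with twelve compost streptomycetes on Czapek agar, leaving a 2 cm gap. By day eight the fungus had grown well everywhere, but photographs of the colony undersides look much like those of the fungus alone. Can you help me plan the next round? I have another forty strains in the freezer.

The colour on such plates depends on how densely the fungus grows as well as on what its neighbour secretes. Czapek agar supports a heavy mat, which can mask induction, perhaps by dividing the signal among too many cells. Retest your twelve strains before thawing more.

1. Make base agar with 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. Omit all carbon and nitrogen sources, as this matters most.
2. Set two 15 mm plugs into it at a range of distances, using minimal agar for Talaromyces and M79 agar for the streptomycete.
3. Put 1 µL of the appropriate spores on each, leaving the bacterial plug sterile on control plates.
4. After roughly a week, inspect the sparse outgrowth for red confined to the bacterial side. If it is faint, thin the fungus further.
5. Follow up positives with sterile-filtered supernatant, which should act more weakly, and identify the dye by LC-MS.

This may not transfer to your isolate. The controls must show that it leaves its plug and stays pale when alone.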